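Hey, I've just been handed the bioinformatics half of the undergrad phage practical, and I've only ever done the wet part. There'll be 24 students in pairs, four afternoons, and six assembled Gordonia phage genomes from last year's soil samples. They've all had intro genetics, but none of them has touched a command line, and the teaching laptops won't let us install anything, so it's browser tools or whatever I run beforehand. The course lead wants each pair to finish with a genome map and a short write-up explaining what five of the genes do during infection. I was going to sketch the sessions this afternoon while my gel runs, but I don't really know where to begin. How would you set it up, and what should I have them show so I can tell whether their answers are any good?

I'd run Pharokka and Phold beforehand on Galaxy, then have students test those annotations. Give two pairs each genome and the same five genes, so they can compare independent answers.

Spend afternoon one on the infection cycle and a worked example, two on BLASTp and HHpred, three on maps in Proksee, and four on peer review and writing. Terminase, portal, major capsid, tape measure and endolysin are good choices. Save search results in advance, because queues can be slow.

For each gene, require the best informative hit, its coverage and E-value or HHpred probability (ideally above 90%), whether the neighbors fit, and its role in infection. Mark the reasoning, and give credit for a justified "unknown", since a strong score shows similarity and the hit's name can still be wrong. Annotated Gordonia relatives on PhagesDB make a handy marking guide, but relatives can share a mistaken label, so accept a different answer if structural hits and neighbors both support it.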